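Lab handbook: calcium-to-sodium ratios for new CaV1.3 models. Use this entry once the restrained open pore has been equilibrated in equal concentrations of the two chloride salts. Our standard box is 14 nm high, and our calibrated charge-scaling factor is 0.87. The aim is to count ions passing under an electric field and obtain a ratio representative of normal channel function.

1. Keep the effective voltage at about 100 mV or less. At 200 mV, a preference of tens to one can disappear.

2. Set the field using voltage = scaling factor × field × box height. Our box needs 8.2 mV/nm for 100 mV.

3. Gain crossings through longer runs and replicates, because raising the field can change the ratio itself.

4. Compare models only at matched effective voltage, with counting intervals, since sodium events are scarce.

5. Check that calcium suppresses sodium flow, because the safe range is uncertain for new models.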